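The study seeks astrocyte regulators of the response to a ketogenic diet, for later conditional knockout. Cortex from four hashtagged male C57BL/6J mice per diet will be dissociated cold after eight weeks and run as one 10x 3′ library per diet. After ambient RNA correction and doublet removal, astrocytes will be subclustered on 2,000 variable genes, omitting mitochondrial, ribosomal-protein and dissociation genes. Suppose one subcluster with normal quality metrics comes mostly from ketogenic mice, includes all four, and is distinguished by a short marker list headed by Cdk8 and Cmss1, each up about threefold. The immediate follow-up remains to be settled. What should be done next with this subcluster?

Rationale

A conditional knockout is a long commitment, so the subcluster must first be shown to reflect astrocyte biology. Its presence in all four ketogenic mice excludes one unusual animal. However, those mice share a single capture and library preparation. Hashtags replicate the animals while leaving diet confounded with library, and a technical difference would appear in all four alike.

Dissociation stress is an unlikely explanation, given cold processing and markers that are not immediate early genes. Doublets or ambient transcripts from other cell types are also unlikely, since both were addressed and should bring recognisable neuronal, myelin or microglial markers.

The identity of the leading genes is harder to dismiss. Cdk8 is an attractive transcriptional regulator, but gene counting presumes that reads assigned to a locus came from its transcript. In mouse, Cdk8 and Cmss1 contain intronic sequence resembling ribosomal RNA, and counting that includes introns can credit them with rRNA fragments. Because rRNA is so abundant, a modest difference in carryover between libraries could raise both threefold. Omitting ribosomal-protein genes does nothing to remove these reads, standard quality metrics do not measure them, and ambient correction need not remove material originating within each cell. A short list headed by this pair, without a broader ketone or fatty acid programme, fits that mechanism well.

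The existing data can distinguish the explanations. Real induction should increase exonic reads at the genes' 3′ ends. Misassigned rRNA should form narrow intronic piles, probably tracking Gm42418 or Lars2 and rising in other cell types from the same library.

The subcluster is therefore very probably a library artefact, and neither gene should be nominated for knockout on this evidence. The next step is to inspect read positions at both loci in each library, then recount with rRNA-like intervals masked and recluster. If the group dissolves, as expected, it should be dropped. Only a group that persists on independent markers would justify spending more animals on validation.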